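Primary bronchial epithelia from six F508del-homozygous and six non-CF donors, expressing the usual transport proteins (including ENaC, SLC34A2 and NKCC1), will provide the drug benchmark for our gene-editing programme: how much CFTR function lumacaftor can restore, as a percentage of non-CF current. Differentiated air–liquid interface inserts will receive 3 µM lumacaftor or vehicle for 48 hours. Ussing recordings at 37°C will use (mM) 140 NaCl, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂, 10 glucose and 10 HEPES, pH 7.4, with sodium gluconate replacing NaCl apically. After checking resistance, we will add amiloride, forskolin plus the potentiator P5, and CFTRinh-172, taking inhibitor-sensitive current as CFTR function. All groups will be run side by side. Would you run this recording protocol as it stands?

I need a ratio of corrected F508del current to non-CF current. Running the groups side by side handles drift, but any bath condition that affects the two channels differently will stay in that ratio.

Amiloride removes ENaC current, the resistance check catches leaky inserts, and taking the CFTRinh-172 difference subtracts steady offsets from the gluconate gradient. Gluconate binds some apical calcium, but the basolateral supply remains to support the junctions. Without bicarbonate I am measuring chloride transport, which is a reasonable benchmark, and NKCC1 has all three ions it needs to load the cells.

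This simple saline is enough if normal CFTR just needs chloride to carry and glucose for fuel. Does it omit anything else these cells use? There is no phosphate, and they express SLC34A2, an apical sodium-coupled phosphate importer. Sodium gluconate preserves its driving force, but it has no substrate, whereas the cells have phosphate available in culture and in the airway.

I could dismiss that if it only removed a small transporter current, since the inhibitor subtraction would exclude it anyway. But phosphate also feeds ATP metabolism, and CFTR depends on phosphorylation and ATP to open. Internal stores may cover a short recording for normal channels. Lumacaftor-rescued F508del, however, still gates poorly and is unstable at 37°C, so it could respond to changes that normal CFTR tolerates. P5 helps gating, but I cannot assume it erases that difference. Nor will the vehicle inserts reveal the problem, because they have so little CFTR at the surface.

So I have a plausible risk of understating rescue, of unknown size, which normalizing to non-CF current would not remove. That would set the bar for gene editing too low, and supplying phosphate costs almost nothing.

I would change the solutions before running the benchmark, adding about 1.2 mM sodium phosphate to both baths at pH 7.4 for every group. I would also record a few donor-matched corrected and non-CF inserts in the original buffer, to see whether phosphate shifts the percentage.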